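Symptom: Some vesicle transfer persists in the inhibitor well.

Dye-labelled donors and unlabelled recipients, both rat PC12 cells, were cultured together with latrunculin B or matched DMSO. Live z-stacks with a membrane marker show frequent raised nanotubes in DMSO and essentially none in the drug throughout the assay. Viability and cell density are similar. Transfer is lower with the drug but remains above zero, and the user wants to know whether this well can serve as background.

Yes, use the latrunculin well as background.

Latrunculin is the wrong control when tubes survive or multiply despite F-actin disruption. That happens in Dictyostelium, where 10 µM latrunculin B increases them around 25-fold and 5 µM latrunculin A also permits them. Those amoebae call for 50 µM cytochalasin D. Your cells are mammalian, where latrunculin commonly suppresses nanotubes, and your membrane images show that it has done so. There is no reason to change inhibitors.

1. Set the threshold for dye-positive cells using recipients cultured alone.
2. Calculate the percentage of positive recipients in each well, using the same threshold throughout.
3. Within each independent experiment, subtract the latrunculin percentage from the DMSO percentage.
4. Report the mean difference and its uncertainty alongside the tube counts.

Residual signal is expected, because recipients can pick up released vesicles, debris or free dye without any bridge. Raising the dose to force it to zero risks harming the cells. Describe the difference as latrunculin-sensitive transfer, since actin also contributes to uptake and movement.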